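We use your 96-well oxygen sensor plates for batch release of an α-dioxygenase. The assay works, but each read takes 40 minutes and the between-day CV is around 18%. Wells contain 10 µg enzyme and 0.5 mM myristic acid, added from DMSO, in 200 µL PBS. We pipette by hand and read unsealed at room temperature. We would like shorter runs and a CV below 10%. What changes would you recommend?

I would first try replacing the PBS with Tris, then seal the wells and control their temperature. Faster turnover shortens the read and makes oxygen leaking back from the air less important.

- Compare PBS with 0.1 M Tris-HCl at the same pH, and include Tris at pH 8.0. Phosphate can suppress α-dioxygenase activity, though the effect may be smaller at the concentration in PBS, so confirm this with your enzyme. PIPES, HEPES and MOPS can also inhibit, so don't substitute them untested.
- Myristic acid is poorly soluble at 0.5 mM, so try 0.1% Triton X-100, plus half and twice that, and 1%. Keep DMSO constant at 2% or less, and check the sensor response in the final mixture.
- Equilibrate the plate, reagents and reader at 25 °C, or 30 °C if the reader runs warm. Temperature affects the enzyme, oxygen solubility and sensor. It also shifts the pH of Tris, so titrate at assay temperature.
- Seal with minimal headspace, because film over a partly filled well leaves an oxygen reservoir. A fixed volume of mineral oil is easier, but only slows oxygen entry and can extract substrate.
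- Use a master mix and start triplicate reactions with 20 µL enzyme from a multichannel pipette, avoiding bubbles.
- Read every 10 to 20 seconds for about five minutes, running a few columns at a time. Fit a consistent early linear window, adjusting the enzyme amount to consume about 10 to 20% of the oxygen within it.
- Calibrate at assay temperature with air-saturated buffer and fresh sodium sulfite. Include enzyme-free blanks and a single-use aliquot of reference enzyme on every plate.

Screen buffer and detergent on one plate, check that the rate is proportional to enzyme, then repeat the best condition on five or six days. Scatter within plates points to dispensing or mixing, while whole-plate shifts suggest temperature, calibration or substrate preparation. If those shifts keep the CV above 10%, report activity relative to the reference.

Before switching, run retained batches, including a weak one, by both methods, since your release limits will need resetting.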